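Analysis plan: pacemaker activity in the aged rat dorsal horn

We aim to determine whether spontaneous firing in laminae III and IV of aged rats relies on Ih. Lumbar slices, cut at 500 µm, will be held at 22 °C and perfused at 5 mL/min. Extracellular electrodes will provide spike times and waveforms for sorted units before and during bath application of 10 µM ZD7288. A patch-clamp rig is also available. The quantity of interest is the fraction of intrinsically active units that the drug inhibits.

Exposure time is the most consequential choice in this design. In thick, cool adult slices, ZD7288 may require 70–90 minutes to remove nearly all Ih, probably partly because of slow penetration. The 10–20 minutes customary in thinner, warmer tissue would risk undercounting dependent neurons, even with rapid bath exchange.

1. We will verify the timing, since the evidence for it is sparse. A few neurons will be voltage-clamped at the depth, temperature and flow used for unit recording. Ih will be evoked repeatedly with 1.5-second steps from −60 to −130 mV and measured as steady-state minus instantaneous current.

2. We will plot fractional block, 1 − I(t)/I(baseline), and select an exposure at which it flattens near completion. The default is 90 minutes. Firing stability will play no part in this choice, because spiking can persist during partial block.

3. Each unit recording will begin with a baseline during minutes 0–10. We will apply 5 µM NBQX and 20 µM picrotoxin during minutes 10–40, so that lost input is not mistaken for lost pacemaking. Minutes 35–40 will supply the control rate.

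4. ZD7288 will be added during minutes 40–130, with both synaptic blockers maintained. Minutes 125–130 will supply the test rate, unless calibration indicates a different duration.

5. Among units still active in the control window, those falling to 20% of control or less will count as inhibited. Regular units, whose interval standard deviation divided by the mean is below 0.5, will be analyzed separately. Burst onsets will define the intervals for bursting cells.

6. Equally long vehicle recordings will assess rundown, and waveforms will be tracked to identify lost units.

Inhibition will be reported as supporting Ih dependence without proving it, since prolonged ZD7288 can affect other channels and transmitter release.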